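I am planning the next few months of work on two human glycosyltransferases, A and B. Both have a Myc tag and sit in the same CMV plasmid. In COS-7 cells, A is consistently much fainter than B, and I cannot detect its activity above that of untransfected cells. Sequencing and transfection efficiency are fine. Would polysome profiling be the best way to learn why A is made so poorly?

Polysome profiling can wait until you know that A is also scarce in another vector. Your plasmid may restrict A far more than B, and such an effect can account for nearly an entire expression gap. Your controls would look fine either way. The evidence is too limited to say how common this is, so test it directly.

Begin with the step that matters most. Compare plasmid maps between the promoter and start codon, pick a vector with a different 5′ untranslated region, and put both enzymes into it. It can still use CMV. Leave the Myc tags and Kozak sequences as they are. You need to move B as well because the new vector might simply raise everything.

Transfect the four constructs side by side, with two or more independent preparations of each. Blot a dilution series to establish that both bright and faint bands are measurable, then normalize Myc signal to loading.

For each vector, calculate R = A signal / B signal, and compare the values over repeated experiments. If R moves, report that relative expression depends on the vector. If it comes close to one, you have no grounds to call A inherently poorly expressed, although the swap will not identify which vector feature was responsible. If A remains low, measurements of mRNA, translation and turnover become worth your time.

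For the activity assay, use conditions that give matching measured amounts of A and B, even if that takes a different plasmid for each. Subtract the activity of control cells and include a catalytically dead mutant that expresses normally. More A may bring its activity into view, but B could still be the better catalyst.

Until then, name your plasmid in any report and say only that A accumulated less from that construct in COS-7 cells.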